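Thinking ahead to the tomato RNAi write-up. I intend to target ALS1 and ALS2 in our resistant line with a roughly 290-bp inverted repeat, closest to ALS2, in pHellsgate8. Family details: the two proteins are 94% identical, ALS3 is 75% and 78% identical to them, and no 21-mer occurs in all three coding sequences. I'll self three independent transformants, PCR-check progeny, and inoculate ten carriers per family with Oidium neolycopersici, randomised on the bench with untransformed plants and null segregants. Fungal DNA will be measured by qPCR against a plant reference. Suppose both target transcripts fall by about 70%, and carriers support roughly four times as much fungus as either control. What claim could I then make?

Let's imagine the claim proved wrong and work backwards. Three independent transformants make insertion damage an unlikely cause, and null segregants cover unlinked tissue-culture changes. What those controls cannot see is something else the hairpin does in every carrier.

Silencing of ALS3 is the first candidate. Having no 21-mer common to all three genes doesn't strictly exclude one shared by just our fragment and ALS3. However, if nucleotide identity is roughly 75%, we expect a mismatch about every four bases, so few if any of the small RNAs would match perfectly. To overturn our reading, those few would have to suppress ALS3 substantially, and that loss would have to explain the susceptibility while the measured 70% fall in both targets did little. That is an unlikely combination. Aligning the fragment directly against ALS3 and measuring it in the existing cDNA would let us state its status explicitly.

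We should also consider that acetolactate synthase makes precursors of branched-chain amino acids, so knockdown might weaken the leaves and distort our fungal-to-plant DNA ratio. To create the whole effect through the denominator, plant DNA per sampled area would have to fall by about three quarters. That would mean conspicuous damage, and dying tissue is a poor host for a biotrophic mildew. Subtler metabolic changes could favour the fungus, but that would be a route by which ALS knockdown affects resistance, and our claim would hold.

We could therefore say that joint knockdown of ALS1 and ALS2 by about 70% compromises resistance to Oidium neolycopersici in this line, allowing roughly fourfold more fungal biomass, as estimated by DNA, across three independent families. This supports a requirement for normal expression of one or both genes for full resistance. It doesn't tell us which gene matters, whether resistance is completely lost, or whether ALS acts directly in defence signalling.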